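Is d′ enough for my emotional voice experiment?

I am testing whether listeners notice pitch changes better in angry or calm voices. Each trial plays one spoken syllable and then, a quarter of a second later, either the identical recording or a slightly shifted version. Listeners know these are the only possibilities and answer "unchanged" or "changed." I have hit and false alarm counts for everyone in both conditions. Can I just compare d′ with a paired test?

Yes, that analysis fits. Two-choice answers become ambiguous when people study a list and later meet altered items among unrelated ones. Rejecting an altered item might then mean "I noticed the difference" or "this reminds me of nothing," so you would add a "similar" response and score it separately.

Your listeners heard the reference a quarter of a second earlier and know exactly what to compare. They have no earlier item to search for. Calculate d′ for each listener in each voice condition, run your paired test, and report the difference with its confidence interval.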